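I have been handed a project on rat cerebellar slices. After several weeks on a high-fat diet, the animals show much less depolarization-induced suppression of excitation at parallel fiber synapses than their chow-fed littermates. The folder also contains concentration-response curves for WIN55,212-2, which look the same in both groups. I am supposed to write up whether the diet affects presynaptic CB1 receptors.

I can't call these receptors intact yet. WIN has high efficacy and probably needs few receptors, so even its EC50 can stay normal while endocannabinoid signaling nearly disappears. I need curves in both groups for 2-AG (about 0.1–10 µM), which bypasses synthesis, and the partial agonist THC (0.01–1 µM), which exposes losses sooner. I'll stimulate at 0.1 Hz and compare EC50s and maxima. Weaker responses would mean impaired CB1 function, while normal ones would point toward supply. The evidence comes from cultures and labs disagree, so I'll check by running WIN alongside in my slices.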